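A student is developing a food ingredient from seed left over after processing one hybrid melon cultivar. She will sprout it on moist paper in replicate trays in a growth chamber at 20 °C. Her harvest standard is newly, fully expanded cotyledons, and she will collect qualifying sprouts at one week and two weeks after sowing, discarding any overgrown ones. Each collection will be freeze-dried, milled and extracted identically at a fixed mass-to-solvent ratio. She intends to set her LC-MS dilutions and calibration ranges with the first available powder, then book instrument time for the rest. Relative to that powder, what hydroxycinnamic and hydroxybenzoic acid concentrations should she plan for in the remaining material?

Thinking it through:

Both collections share a cultivar, a visible stage and an extraction, so my first thought is that they should match. But she takes only newly expanded cotyledons and discards overgrown sprouts. A seedling qualifying at two weeks has therefore taken about twice as long to get there. The same appearance can come from quite different histories, and she is sorting fast seedlings from slow ones.

Would that matter chemically? Seed from hybrid fruit is a segregating generation, so the groups may differ genetically as well as in seed maturity and vigour. Also, 20 °C is cool for melon, which should spread out their emergence. Replicate trays will simply repeat this sorting. Freeze-drying removes water content as an explanation, and identical extraction makes handling differences small, but neither equalizes the tissue.

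Can I predict the direction? Slow sprouts could accumulate phenolics through prolonged stress, and respiring their reserves would raise concentrations per gram. Yet weak seedlings may synthesize less, lose soluble acids to wet paper or bind hydroxycinnamates into cell walls, where a solvent extract would miss them. The two acid families need not move together. A dilution suited to the early powder could then push a compound below quantification in the late one, making it look absent, or saturate the detector and hide an increase.

I would expect other one-week trays to be reasonably close to the first powder, but she should treat the two-week material as a different sample type, with individual acids possibly severalfold higher or lower. I am fairly confident that assuming equality is unsafe, though unsure of the size or direction of the gap. She should provisionally allow about tenfold either way, as a planning margin, and run a short dilution series of the first two-week extract before fixing the ranges and the main booking.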